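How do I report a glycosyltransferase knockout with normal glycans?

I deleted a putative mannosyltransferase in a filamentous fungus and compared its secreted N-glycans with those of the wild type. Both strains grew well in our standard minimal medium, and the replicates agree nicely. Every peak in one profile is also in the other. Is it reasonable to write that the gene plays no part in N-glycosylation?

So far you can only say that you detected no difference in that medium. Your wild type may not be using the enzyme. For example, Aspergillus fumigatus makes its Och1-dependent glycans in Sabouraud broth, but they are undetectable in minimal medium, which hides the entire effect of a deletion.

Repeat the comparison with minimal and Sabouraud cultures side by side. Add other media if you can, because the trigger is unknown and may differ for your fungus. Deal with broth glycans by using a single batch and processing a sterile portion as a blank. Also put the gene back into the mutant behind a constitutive promoter such as gpdA.

Profile total secreted protein, looking well beyond Man9. You want peaks shared by the wild type and complemented strain but missing from the knockout and blank. If they occur solely in the complemented strain, the enzyme works and your media probably don't induce it. If nothing differs anywhere, examine expression and possible redundancy before writing that sentence.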